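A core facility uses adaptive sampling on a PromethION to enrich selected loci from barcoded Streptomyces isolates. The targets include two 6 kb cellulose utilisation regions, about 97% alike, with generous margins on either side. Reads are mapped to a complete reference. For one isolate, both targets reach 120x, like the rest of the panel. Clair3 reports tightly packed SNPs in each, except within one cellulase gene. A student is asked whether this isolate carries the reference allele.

**1. Do these results establish the reference allele?**

They do not. Enrichment supplies more reads, but long, variant-dense copies can still receive each other's alignments. True SNPs become mixed columns that Clair3 and most other callers may skip. Swapping reads need not alter depth.

**2. What would reveal the trouble?**

Calculate each base's share of the reads at every position in both regions. Mixtures far above those in single-copy targets point to mismapping, especially when one base matches the partner region. Also run Medaka with the matching basecaller model. It may restore lost calls, but this benefit is thinly documented and needs confirming copy by copy.

**3. What decides the answer?**

A copy-specific consensus decides it. Count and retain reads running well into the unique margins, preferably both, or build a de novo assembly spanning each region. Verify that the columns are now clean, then compare the gene with the reference. Lingering mixtures raise the possibility of extra copies or a mixed culture. Without such a consensus, the student should answer "unresolved."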